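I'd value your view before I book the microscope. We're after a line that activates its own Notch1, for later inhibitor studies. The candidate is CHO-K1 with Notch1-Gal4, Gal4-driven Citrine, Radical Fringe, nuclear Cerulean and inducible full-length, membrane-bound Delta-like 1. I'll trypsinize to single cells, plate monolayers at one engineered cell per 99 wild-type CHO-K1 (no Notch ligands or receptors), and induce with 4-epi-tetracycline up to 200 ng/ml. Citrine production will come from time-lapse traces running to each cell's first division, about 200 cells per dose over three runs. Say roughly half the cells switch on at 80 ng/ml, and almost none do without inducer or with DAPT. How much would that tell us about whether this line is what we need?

My first question is whether a glowing cell could have received its signal from another engineered cell. With random plating at 1% and about six neighbours each, roughly 6% of engineered cells would touch another. Protrusions and migration might raise that somewhat, and neither control would expose it, since omitting inducer or adding DAPT abolishes signalling between cells too. But explaining a response in half the cells would take around eight times the expected contact rate. Single-cell plating makes that unlikely, Cerulean lets me see nearby engineered cells, and ending traces at first division excludes signalling between sisters. The ligand is membrane-bound, and any shed fragment would be dilute and a poor activator.

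Next I ask what else differs between the induced cells and their comparators. Trypsinization, especially with EDTA, can trigger a pulse of Notch cleavage. DAPT could suppress that pulse, so the DAPT comparison alone wouldn't cancel it. The uninduced cells, however, get the same handling with gamma-secretase intact, and they stay dark. Because induction follows plating, the induced cells also have no extra history of ligand exposure in the crowded stock culture. That leaves the inducer itself, and I see no good reason for such a low dose to activate a Gal4 reporter in a DAPT-sensitive way except through Delta-like 1.

So I would take that result as good evidence that this line activates its own Notch1 in a ligand- and gamma-secretase-dependent way, which is what you need, and I'd book the microscope. Half the cells responding within one truncated cell cycle is a usable signal. For the inhibitor studies, I'd keep the same sparse plating and pre-division window, and use 80 ng/ml or whichever dose proves best, since more ligand may reduce the response through cis-inhibition.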